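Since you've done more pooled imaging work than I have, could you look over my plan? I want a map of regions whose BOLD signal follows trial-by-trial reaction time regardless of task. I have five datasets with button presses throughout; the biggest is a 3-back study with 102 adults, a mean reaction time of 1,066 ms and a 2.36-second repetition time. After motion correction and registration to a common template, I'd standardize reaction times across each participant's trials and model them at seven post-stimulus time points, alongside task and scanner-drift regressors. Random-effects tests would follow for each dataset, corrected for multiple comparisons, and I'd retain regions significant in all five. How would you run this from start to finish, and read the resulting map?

The design depends on whether trial-to-trial variation in speed can be separated from other changes during a scan. Practice or fatigue could shift reaction times while the signal also drifts. However, the drift regressors sit in the same model, so reaction-time coefficients are estimated from the variation left after slow trends are removed. A spurious result would need a remaining trend with the same direction and location across participants in five studies. That is unlikely, especially if the effect rises and falls like a haemodynamic response. Run-specific intercepts and a trial-number modulator cover most of what remains.

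A second concern is that seven time points span different periods when repetition times differ. At 2.36 seconds they cover about 16.5 seconds, enough for the main response. Testing each dataset separately makes modest differences harmless, provided that time courses are compared in seconds.

The plan can therefore run as proposed. Correct slice timing and motion, register to the template, smooth modestly and scale to percent signal change. Standardize reaction times within participants, modelling missed responses separately. Fit seven average-response regressors and seven reaction-time regressors alongside the task, drift and motion terms. For each dataset, test the seven reaction-time coefficients jointly in a random-effects analysis that allows for their correlation, correct for multiple comparisons, and intersect the five maps. Then plot each surviving region's time courses to confirm that sign and shape agree, since a joint test is unsigned.

The map will show regions whose signal covaries with reaction time across all five tasks, probably including medial frontal, anterior insular and lateral frontoparietal cortex. A positive lobe means more signal on slower trials, consistent with longer or stronger engagement, while a negative lobe followed by a positive one suggests a delayed response. Neither shows that the region causes slowing, and absence is weak evidence because the least powerful dataset limits the intersection.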